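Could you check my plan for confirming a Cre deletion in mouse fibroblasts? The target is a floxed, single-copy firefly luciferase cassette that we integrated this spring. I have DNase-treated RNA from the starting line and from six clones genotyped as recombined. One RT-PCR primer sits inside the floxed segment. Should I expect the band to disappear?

Yes, you should. A true knockout can keep its band when a transcribed retrocopy, a reinserted DNA copy of the gene's spliced mRNA, supplies both primer sites. Your target is a newly introduced firefly sequence, so the mouse genome carries no inherited retrocopies of it.

Run the assay as planned, with the starting line as the positive control, a housekeeping reaction for each cDNA, and no-RT and water controls. Blank clone lanes then confirm loss of the intact transcript. A persistent band would suggest unrecombined cells or contamination.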